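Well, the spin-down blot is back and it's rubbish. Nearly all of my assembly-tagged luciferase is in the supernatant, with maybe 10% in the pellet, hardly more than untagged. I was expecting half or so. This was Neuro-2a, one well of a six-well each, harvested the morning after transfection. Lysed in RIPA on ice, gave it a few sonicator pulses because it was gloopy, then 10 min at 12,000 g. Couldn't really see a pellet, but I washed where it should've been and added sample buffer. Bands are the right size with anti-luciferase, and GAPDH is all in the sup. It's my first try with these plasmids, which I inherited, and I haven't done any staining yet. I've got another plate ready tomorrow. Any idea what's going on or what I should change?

My best bet is that you broke up the assemblies during lysis. Sonication can shear them into pieces too small to pellet, and RIPA contains deoxycholate and usually SDS, which can dissolve weaker assemblies, though sturdy β-sheet ones can survive it. RIPA also releases DNA from nuclei, hence the gloop.

Tomorrow, lyse each well in about 150 µl of 50 mM Tris pH 7.5, 150 mM NaCl and 0.5% Triton X-100 with protease inhibitors, for 10 to 15 minutes on ice, without sonicating. If it's viscous, add Benzonase and 2 mM magnesium chloride. Save some as total lysate, then spin at 16,000 to 20,000 g for 20 minutes at 4°C. Run tagged and untagged this way, with a RIPA pair alongside if you have the wells. If only the tagged protein shifts into the pellet with Triton, you have your answer.

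You may also have lost the invisible pellet in the wash. Point the hinge outward so you know where it is, leave a few microliters behind, and skip the wash, since GAPDH will reveal carryover. Triton leaves nuclei largely intact, which should make the pellet easier to see. Boil it in sample buffer to the same final volume as the supernatant sample (sonicating is fine now), and load equal fractions of total, supernatant and pellet. If the last two don't add up to the first, you're losing material.

The other possibility is that the protein isn't assembling, because expression is still low or the plasmid isn't what the label says. A short tag barely shifts luciferase on a gel, so send both plasmids for sequencing. Check the tag's position too, since a short β-sheet tag such as Y15 can assemble poorly at the extreme C-terminus. Also fix a tagged and an untagged well and stain with anti-luciferase, bearing in mind that a monomeric cargo like firefly luciferase may form clusters too small to see.

If you see puncta but still get no pellet, the assemblies probably don't survive dilution, so rely on imaging or crosslink before lysis. If staining is diffuse and the sequence is right, try 48 hours of expression before redesigning the construct. If that fails and the protein ends in such a tag, move it to the N-terminus or add HA after it. This may not help every cargo, so run the original alongside.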